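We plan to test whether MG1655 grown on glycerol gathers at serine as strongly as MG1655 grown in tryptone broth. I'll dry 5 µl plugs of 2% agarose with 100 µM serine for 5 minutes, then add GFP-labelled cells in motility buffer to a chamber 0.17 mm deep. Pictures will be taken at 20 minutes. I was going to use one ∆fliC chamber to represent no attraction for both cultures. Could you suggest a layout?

Replace the ∆fliC baseline with cells that swim but aren't attracted. Under your conditions, ∆fliC does not lie evenly up to the plug. The adjoining zone is empty at 20 minutes, so dividing by its density would make both cultures look more strongly attracted than they are. That emptiness comes with the inability to swim and is no evidence of repulsion.

For each growth medium, prepare MG1655 at a serine plug, the same suspension at a buffer-only plug, and MG1655 ∆tsr at a serine plug. That makes six chambers per replicate. The last two conditions give you swimmers without accumulation: one lacks the attractant and the other cannot sense it.

Wash the cultures, confirm motility, match their densities, and stagger loading so each is photographed at 20 minutes. Find the true gel edge by focusing through the depth, then count in identical bands from it. Divide each culture's serine-plug density by its own buffer-plug density, and plot the ∆tsr profile alongside. Compare the two growth media using those ratios across independent cultures.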